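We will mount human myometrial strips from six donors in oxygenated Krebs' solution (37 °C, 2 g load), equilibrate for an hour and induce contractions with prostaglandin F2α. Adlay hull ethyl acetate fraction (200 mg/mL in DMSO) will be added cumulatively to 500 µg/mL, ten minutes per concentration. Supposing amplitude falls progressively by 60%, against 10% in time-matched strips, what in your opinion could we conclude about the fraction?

Let's start with what goes into the bath. Taking a 200 mg/mL stock to 500 µg/mL is a 400-fold dilution, so we finish at 0.25% DMSO, with less at every earlier step. DMSO can relax smooth muscle, and because it rises along with the extract, it could in principle mimic a concentration-response curve. But we would need it to explain a gap of 50 percentage points. At a quarter of a percent we would expect a small effect at most, with substantial relaxation generally needing concentrations of roughly a percent or more. Giving the time-matched strips the same DMSO additions accounts for that small contribution, but solvent is an unlikely explanation for the result.

Next we have time, since the highest concentration always comes last, when the strips may be tiring or becoming less responsive to prostaglandin F2α. Our time controls measure exactly that, and they lose only 10%. Treated strips retain 40% of their starting amplitude against 90%, so we have about 56% inhibition after allowing for rundown.

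Then we ask whether weaker contractions could reflect injury. A crude fraction at 500 µg/mL could have nonspecific effects, and amplitude alone won't distinguish these from reversible relaxation. That bears on how the inhibition arises, while leaving the inhibition itself intact. Recovery after washout and a subsequent response to high potassium would be reassuring, bearing in mind that lipophilic constituents may wash out slowly.

So we could conclude that the fraction inhibits prostaglandin F2α-induced contractions of isolated human myometrium in a concentration-dependent way, reducing amplitude by a little over half at the top concentration, well beyond rundown or any likely solvent effect. We would not yet know the active constituent, whether it acts on prostaglandin signalling or something more general such as calcium entry, or whether effective concentrations could be reached in a person.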